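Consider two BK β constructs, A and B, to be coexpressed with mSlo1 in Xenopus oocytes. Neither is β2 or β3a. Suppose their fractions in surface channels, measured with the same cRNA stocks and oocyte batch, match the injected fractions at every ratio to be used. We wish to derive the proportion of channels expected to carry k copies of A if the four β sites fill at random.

Channel composition reflects each cRNA dose multiplied by its effectiveness at supplying incorporated subunits. For doses QA and QB and relative effectiveness s, A's fraction is therefore p = sQA/(sQA + QB).

For human β2 competing with mouse β3a in oocytes, s is roughly six, which calls for excess β3a and a factor fitted across ratios. For A and B, direct calibration gives s = 1 throughout, so p reduces to QA/(QA + QB).

Four independent sites then give P(k) = C(4,k)p^k(1 − p)^(4−k). Enter the nominal fractions as they stand.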